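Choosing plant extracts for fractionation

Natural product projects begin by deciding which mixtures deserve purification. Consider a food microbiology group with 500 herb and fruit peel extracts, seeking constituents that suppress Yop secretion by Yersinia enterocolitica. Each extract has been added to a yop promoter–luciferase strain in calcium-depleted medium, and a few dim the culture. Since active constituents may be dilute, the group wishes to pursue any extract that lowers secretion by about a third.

Choose extracts by assaying secreted protein across the entire collection. A dilute constituent may inhibit only partly, whereas the promoter responds through feedback that seems to require the loss of some 70% of secretion. An extract that halves export can thus leave luminescence normal, and a more generous threshold is unlikely to retrieve it.

Incubate each extract with a YopM–β-lactamase strain for two hours at 37 °C in low calcium. Pellet the cells, mix equal volumes of supernatant and 500 µg/ml nitrocefin, and read absorbance at 490 nm after 30 minutes. Subtract blanks for extract colour and adjust for cell density. Inhibition is the decrease from vehicle divided by the difference between vehicle and a secretion-null mutant.

Retain extracts whose effect repeats and exceeds noise, including those with normal luminescence. Before fractionating, check viability, add extract to untreated supernatant to detect enzyme inhibition, and confirm the loss of native Yops on gels.

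The feedback threshold is inferred from only a few pure compounds. Establish it locally by plotting luminescence against gel measurements across dilutions of known inhibitors, including a partial one.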